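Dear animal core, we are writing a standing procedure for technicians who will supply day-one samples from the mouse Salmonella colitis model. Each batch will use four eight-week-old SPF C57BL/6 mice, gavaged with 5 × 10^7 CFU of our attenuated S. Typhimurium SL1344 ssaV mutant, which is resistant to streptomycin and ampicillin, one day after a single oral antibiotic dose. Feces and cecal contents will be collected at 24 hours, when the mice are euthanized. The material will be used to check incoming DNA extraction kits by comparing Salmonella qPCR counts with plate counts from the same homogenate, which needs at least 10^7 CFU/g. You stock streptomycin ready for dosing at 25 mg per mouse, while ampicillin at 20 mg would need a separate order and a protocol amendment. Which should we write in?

The antibiotic has one job in this procedure, which is to lower colonization resistance enough for Salmonella to reach 10^7 CFU/g by 24 hours. Streptomycin given one day before infection is the standard way to do this in SPF C57BL/6 mice, and typical day-one loads are 10^8 to 10^10 CFU/g, at least ten times the requirement. Ampicillin would be worth an amendment only if something here removed that margin.

The attenuation is the first candidate. Loss of ssaV disables the SPI-2 secretion system, which matters for intracellular replication, systemic spread and sustained colitis. Growth in the gut lumen during the first day depends mainly on the niche opened by the antibiotic, so the mutant should reach ordinary loads. Recovering microbiota can displace a strain that sustains inflammation poorly, but that takes days, and these mice are euthanized at 24 hours.

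Residual drug could in principle lower plate counts while leaving DNA detectable, distorting the kit comparison. The strain is resistant to both antibiotics, however, so this favors neither. A colony could also carry streptomycin-resistant competitors, but nothing stated suggests that this one does, and the plate counts already planned would reveal an inadequate sample.

Finally, the two drugs might leave different background flora or degrees of inflammation. That could matter in a study of disease, but here each qPCR result is compared with a plate count from the same homogenate, so differences in load between mice are accounted for, and either drug would provide a realistic matrix for extraction.

Streptomycin at the stocked 25 mg per mouse should be written in. Confidence is high that it will supply suitable material, and ampicillin offers no expected benefit that would justify the order and amendment.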